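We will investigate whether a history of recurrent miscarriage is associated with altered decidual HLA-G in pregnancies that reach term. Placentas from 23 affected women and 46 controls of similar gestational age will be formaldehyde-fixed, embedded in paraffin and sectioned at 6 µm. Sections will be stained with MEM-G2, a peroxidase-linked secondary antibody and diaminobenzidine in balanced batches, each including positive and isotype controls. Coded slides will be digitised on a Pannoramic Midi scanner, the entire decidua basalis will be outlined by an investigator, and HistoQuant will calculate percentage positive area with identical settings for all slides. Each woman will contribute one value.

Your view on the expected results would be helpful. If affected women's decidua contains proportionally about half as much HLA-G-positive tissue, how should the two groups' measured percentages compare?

I start with what is being counted, which is the fraction of outlined decidua whose DAB signal passes a fixed threshold. In comparably sampled thin sections, area fraction tracks the volume fraction of positive tissue, so halving one should roughly halve the other.

I wonder first about the outline, since the boundary with fibrinoid and anchoring villi takes judgement. Two investigators could well produce somewhat different absolute percentages. However, the slides are coded and the whole decidua is included, so a generous or tight outlining habit should scale both groups similarly. To erase a twofold difference through the denominator, the investigator would have to include twice as much area selectively in controls, which I find implausible.

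I also consider DAB's nonlinearity. It would matter greatly if I were inferring protein quantity from brown intensity, but here I only need to distinguish positive from negative tissue. Extravillous trophoblast normally stains strongly for HLA-G, and balanced batches with controls should keep that distinction stable. Background could pull the ratio towards one: an illustrative two points added to true values of 10% and 20% gives 0.55, which barely changes the reading.

I therefore expect the affected group's percentage to be about half that of controls, for example 10% against 20%, with some overlap between individual women. That would indicate proportionally less HLA-G-positive decidual tissue at term, while leaving open whether there are fewer trophoblast cells or fewer of them expressing detectable HLA-G.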